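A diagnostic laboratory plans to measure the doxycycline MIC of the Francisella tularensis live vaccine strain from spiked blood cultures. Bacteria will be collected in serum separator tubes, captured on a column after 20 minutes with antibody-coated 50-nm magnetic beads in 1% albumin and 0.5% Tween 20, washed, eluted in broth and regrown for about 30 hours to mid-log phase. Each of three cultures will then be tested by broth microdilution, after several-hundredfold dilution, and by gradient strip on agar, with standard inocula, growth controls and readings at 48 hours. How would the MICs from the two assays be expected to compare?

The two assays should give essentially the same doxycycline MIC, usually within one twofold dilution, and both should place the strain in the susceptible range. Strip readings should be rounded up to the next doubling dilution before comparison, and a small systematic offset between agar and broth would be unremarkable.

The isolation procedure might seem capable of affecting the result, because Tween 20 can alter membrane permeability and antibody-coated beads could remain on the cells. For that to matter, appreciable amounts would have to persist into the test. However, washing removes most of the detergent, and about 30 hours of regrowth produces several generations of new cells, diluting bound beads and allowing any envelope damage to be repaired. The several-hundredfold dilution reduces carryover into the broth assay still further.

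Both assays therefore test recovered, actively growing bacteria from the same cultures at standard inocula. With adequate control growth at 48 hours, all three cultures should give closely matching MICs, comparable to those of conventionally grown bacteria.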